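Dear colleague,

Anyone stalling ribosomes with a drug to capture their binding partners would assume that a harder block preserves more. In fact, a strong, prolonged block can reduce the signal from a partner protein, probably because the cell reacts by ceasing to start new rounds of translation.

Something similar troubles colony counts. Yeast unable to make the sugar trehalose die during ordinary dilution in saline, probably of osmotic shock, so the culture seems less viable than it was. Both procedures are meant simply to record a state, yet alter it. That brings me to your proposal.

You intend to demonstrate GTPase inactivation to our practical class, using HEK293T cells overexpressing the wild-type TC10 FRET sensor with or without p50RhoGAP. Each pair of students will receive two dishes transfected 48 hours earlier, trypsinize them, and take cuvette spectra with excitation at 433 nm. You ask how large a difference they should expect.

Your cells, too, pass through a supposedly neutral step while still able to react to it. Trypsin stands where the drug and saline stood, and active TC10 is what is at stake. Analogy would only make me suspicious, but this sensor's behaviour is known. Expect two low ratios with little between them, and a class persuaded that a real GAP does nothing.

Trypsinization alone switches the sensor from nearly fully on to baseline. Don't try to rescue it with a kinder buffer, as one would the yeast. Have the students read attached cells in coated plates from below, dividing blank-subtracted emission at 527 nm by that at 475 nm. Supply active and inactive mutant sensors as landmarks. Sensor alone should sit near the top, with p50RhoGAP below it. Bring out the cuvettes when you want to show a GEF raising the signal.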